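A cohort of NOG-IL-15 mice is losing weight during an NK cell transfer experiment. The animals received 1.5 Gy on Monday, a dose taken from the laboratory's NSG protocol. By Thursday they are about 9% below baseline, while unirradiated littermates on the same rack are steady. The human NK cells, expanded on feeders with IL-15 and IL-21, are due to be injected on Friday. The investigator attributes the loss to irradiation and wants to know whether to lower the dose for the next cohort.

The weights fell before any NK cells were injected. Expanded, highly activated NK cells can cause weight loss in these hosts a day or two after transfer, which is the reason for resting them without cytokines for the last two to four days. That mechanism requires cells in the animal.

To derive the right comparison, write each mouse's change as 100 × (current weight − baseline weight) / baseline weight. This change reflects ordinary growth and husbandry, irradiation, and any effect of the graft, including its interaction with irradiation. Through Thursday, every graft contribution is zero. The littermates share the growth and husbandry contribution, so subtraction gives:

Radiation effect = mean change in irradiated mice − mean change in littermates.

The investigator's reading therefore stands, and nothing done to the cultures could have prevented this loss. NOG-IL-15 mice tolerate 1.5 Gy poorly, so start the next cohort at 0.9 Gy and confirm tolerance by daily weighing. Have the veterinarian assess the present animals against the approved endpoints before any further procedure.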